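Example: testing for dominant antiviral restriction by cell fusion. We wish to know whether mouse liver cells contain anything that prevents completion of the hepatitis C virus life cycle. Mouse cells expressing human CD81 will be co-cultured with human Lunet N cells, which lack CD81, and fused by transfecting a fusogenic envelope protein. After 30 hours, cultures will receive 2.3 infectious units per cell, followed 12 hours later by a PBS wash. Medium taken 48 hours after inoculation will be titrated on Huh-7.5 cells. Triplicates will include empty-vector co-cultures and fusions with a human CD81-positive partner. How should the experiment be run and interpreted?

I start by asking which cells can make virus. Lunet N cells support replication and assembly but lack CD81 for entry, while human CD81 alone does not make mouse cells productively permissive. Fusing like with like fixes neither defect, so new virus should come from mixed cells, where any dominant mouse inhibitor can act.

Could leftover inoculum fool me? The dose is substantial and a wash is imperfect, but I would roughly expect washing to remove 99% or more, with further decay over the next 36 hours. A few Lunet N cells might also become infected, although spread would be poor without CD81. Either source would have to approach the fused cultures' yield to mislead me. Both also occur in the empty-vector co-cultures, so I measure their combined size directly, and neither should explain a rise of tenfold or more upon fusion.

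I also wonder whether poor fusion could mimic restriction. It could if mouse cells formed several times fewer heterokaryons, so I would count mixed cells by labelling the partners, and compare each pairing, including the human one, with its own empty-vector background.

I would run the experiment as planned. Titres clearly above background and comparable to the human fusions, allowing for fusion frequency, would show that the life cycle can be completed in the presence of mouse cell contents. That argues against a strong dominant restriction and points to missing or incompatible host factors, though weak or inducible inhibitors remain possible. Background titres despite good fusion and a productive human control would suggest dominant restriction.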